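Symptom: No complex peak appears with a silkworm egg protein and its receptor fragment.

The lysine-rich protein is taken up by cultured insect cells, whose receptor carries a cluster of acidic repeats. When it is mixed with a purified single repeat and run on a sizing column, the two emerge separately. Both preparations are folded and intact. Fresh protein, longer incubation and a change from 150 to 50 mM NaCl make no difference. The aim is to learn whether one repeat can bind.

Likely cause: The buffer may still be screening a weak electrostatic contact, which then fails as the column dilutes it. Keeping 50 mM NaCl to prevent sticking can cost you the complex. Even 10 mM can undo most of the binding that survives at 5 mM.

Remedy: Move both proteins by dialysis into 20 mM HEPES, 5 mM NaCl, pH 7.2, and run the column in that solution. Incubate them on ice for five minutes with a twofold molar excess of the smaller one. Stop if they precipitate. Otherwise, run the mixture and each component, and look on SDS-PAGE for bands that shift into shared fractions. The lysine-rich protein may vanish through adsorption whether or not it binds the repeat. Tolerate this, wash it off with high salt, and re-equilibrate.

Verification: Evidence for these concentrations is limited to one complex, so try 10, 20, 50 and 150 mM afterward. Because nearly salt-free proteins can associate indiscriminately, compare normal and charge-neutralized repeats by microscale thermophoresis in column buffer containing 0.05% Tween 20. Relevance to uptake requires separate evidence.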